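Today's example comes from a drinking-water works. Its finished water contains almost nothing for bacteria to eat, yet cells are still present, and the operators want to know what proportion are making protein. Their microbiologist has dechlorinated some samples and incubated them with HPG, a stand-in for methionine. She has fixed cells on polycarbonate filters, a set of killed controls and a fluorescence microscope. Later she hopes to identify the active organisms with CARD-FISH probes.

A barely active cell gives barely more light than its surroundings. What she counts therefore depends on how well she attaches the dye and how dark she keeps the field.

Suppose she follows habit, embedding first and using regular azide. She will have around twice the background, and a reagent that can overlook half her labelled cells. The water will seem quieter than it is.

So have her click first, on filters without agarose. She needs fresh copper mixture with 5–10 µM fluorescent picolyl azide, for half an hour in the dark at room temperature. That azide holds copper beside the reacting group, which makes coupling more efficient. She washes and dries, and only then embeds and runs CARD-FISH. Last, she dries each filter face down on a slide bearing 3% gelatine and pulls the membrane away. Background falls roughly threefold.

She then counts DAPI-matched signals at one long exposure, letting under 2% of killed cells pass. The supporting evidence is slim and marine, so she should first check on spare filters that her cells and their signal survive every stage.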